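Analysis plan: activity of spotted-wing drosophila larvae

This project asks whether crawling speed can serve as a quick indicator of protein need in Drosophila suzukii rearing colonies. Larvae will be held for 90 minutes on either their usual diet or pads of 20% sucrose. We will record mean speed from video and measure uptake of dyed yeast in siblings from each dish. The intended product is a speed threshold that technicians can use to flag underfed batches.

Parallel rises in speed and yeast uptake can arise when one treatment produces two separate needs. In D. melanogaster, this sucrose exposure causes thirst along with protein deprivation. Drinking roughly doubles, and 15 minutes on water restores ordinary crawling without protein. A threshold validated only against yeast uptake could therefore be calibrated on thirst. Whether D. suzukii responds similarly is uncertain, so we will test it.

After exposure, sucrose dishes will be randomly assigned to 15 further minutes on water or sucrose. Diet-fed larvae and larvae starved on wet paper will be timed to match. All rinses will be short and standardized, and drinking will also be measured.

The primary contrasts will compare watered larvae with continued-sucrose and fed larvae, using the dish as the replicate. We will estimate these contrasts, with confidence intervals, separately for speed and yeast uptake.

If water returns speed to the fed range, we will infer an effect of water balance and derive no protein threshold from it. A persistent excess will be labeled possibly nutritional and tested by refeeding. Faster crawling after wet starvation will not be attributed to thirst.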